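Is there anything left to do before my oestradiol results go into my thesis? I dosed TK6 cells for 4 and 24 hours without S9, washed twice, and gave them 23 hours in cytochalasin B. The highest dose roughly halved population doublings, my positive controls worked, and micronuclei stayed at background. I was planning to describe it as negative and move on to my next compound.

Run a 48-hour exposure first. Your schedule can miss oestradiol even at that toxicity, and the hours after washing don't make up for shorter treatment. Repeat your existing arms beside one dosed for two days, using closely spaced concentrations up to about 75 µM. Wash, add 4.5 µg/mL cytochalasin B, and harvest at hour 71. Include time-matched controls, recheck toxicity, and stay below one million cells/mL. Write “negative without S9” only if all three arms are valid and negative. This timing has limited support, so report each duration separately.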